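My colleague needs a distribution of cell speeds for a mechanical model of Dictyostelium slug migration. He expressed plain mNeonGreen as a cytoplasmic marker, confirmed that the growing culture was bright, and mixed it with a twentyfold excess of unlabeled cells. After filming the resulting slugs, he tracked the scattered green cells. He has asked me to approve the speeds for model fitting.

I would hold off on fitting. Plain mNeonGreen has a free C-terminus and can become undetectable in most slug cells. The few that remain visible look just like intentional sparse labeling, but they may be unrepresentative, and the model would inherit any bias in their speeds. A bright starting culture cannot exclude this.

He should repeat the tracking with Achilles, which suits his existing GFP optics. Putting mNeonGreen before a partner is an option for fusions, but his marker has no partner.

Since the fading has not appeared consistently across laboratories, he should first develop both lines undiluted and look at entire slugs. Using one vector, promoter and imaging setup, he should measure anterior and posterior regions in around ten slugs per line, plus growing cells. For each line, he then divides the background-corrected slug median by the corresponding growth median. If mNeonGreen holds up comparably and labels cells throughout, his tracks can stand. Otherwise, the speeds should come from diluted Achilles cells.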